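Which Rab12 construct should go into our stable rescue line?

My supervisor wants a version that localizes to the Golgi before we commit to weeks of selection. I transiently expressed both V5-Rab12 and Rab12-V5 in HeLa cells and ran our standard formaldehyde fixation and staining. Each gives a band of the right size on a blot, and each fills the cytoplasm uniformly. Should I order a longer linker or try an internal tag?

Hold off on ordering, because your constructs may already reach the Golgi. In directly fixed cells, excess soluble Rab12 drowns out the Golgi-bound protein wherever you put the tag.

Retest both, emptying the cytosol while the cells are still unfixed. Wash twice in chilled buffer containing 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Add digitonin at 40 µg/mL in the same buffer and keep on ice for 5 minutes. Wash, incubate for 5 minutes in 5× buffer, and wash in 1× again. Now fix and stain for V5 and TGN46.

Reports from different groups are inconsistent, so verify the procedure yourself. Compared with an unextracted coverslip, the diffuse signal should fade while TGN46 stays intact, and untransfected cells should be blank for V5.

If both constructs appear at the Golgi, take V5-Rab12 forward. Rabs are prenylated at the C-terminus, and matching pictures do not prove that this modification is normal. Confirm functional rescue transiently before starting selection.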